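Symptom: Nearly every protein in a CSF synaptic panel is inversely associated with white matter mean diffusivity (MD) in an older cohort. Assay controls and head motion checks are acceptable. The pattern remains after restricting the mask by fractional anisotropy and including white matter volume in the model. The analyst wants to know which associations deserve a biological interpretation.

Possible cause: Ventricular enlargement may be moving both measurements, lowering concentrations by dilution and lifting MD through partial volume with fast-diffusing CSF. Neither the mask restriction nor the volume covariate rules this out.

Test: Segment the ventricles and intracranial space on the structural images. Fit ventricular volume ~ intracranial volume, and convert the residuals to z scores, V. Inspect V's correlations with the proteins and MD. On a fixed set of participants, run each protein and region model before and after adding V. Tabulate both protein coefficients, their confidence intervals and 1 − (after / before). Repeat in cognitively unimpaired people only.

Reading the result: Judge the change in the coefficient, since significance can vanish through imprecision alone. Little change indicates independence from ventricular size for that pair only. Marked shrinkage means the association cannot be distinguished from enlargement.

If doubt remains: The mechanism is not established, and V also carries real atrophy. Probe contamination with eroded masks or, given multi-shell data, free-water modeling. Probe dilution by normalizing to a reference protein.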